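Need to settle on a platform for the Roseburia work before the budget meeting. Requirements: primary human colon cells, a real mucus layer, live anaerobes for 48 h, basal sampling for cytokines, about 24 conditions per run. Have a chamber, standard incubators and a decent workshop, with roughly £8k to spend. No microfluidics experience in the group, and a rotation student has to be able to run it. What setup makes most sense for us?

I'd use static 12-well inserts with workshop-made gas-tight plugs, keeping the top anoxic while basal medium supplies oxygen in your standard incubator.

Have the workshop fit 8 µm PET with an anchored, dried collagen I film under the Matrigel (you'll need plasma cleaner access). Airlifted sheets on standard 0.4 µm PET can break down under anoxia with bacteria, and large pores alone prevent confluence.

Airlift confluent monolayers for four to seven days to build mucus. In the chamber, add Roseburia in 100 to 200 µL of pre-reduced, buffered medium containing acetate, seal with butyl plugs, and incubate with gentle rocking. Sample basally at 24 and 48 hours, including sterile controls since this support can raise IL-8. Duplicates take four plates.

Allow roughly £1k for plugs, £3k for an optical oxygen meter and £4k for consumables. The film isn't widely validated and 48 hours is near its limit, so first prove survival of both partners on six inserts alongside standard ones. Avoid silicone seals, which pass oxygen.

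If plugs leak, build a sealed, air-fed basal box inside the chamber. Chips only justify their cost and training for longer cultures.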